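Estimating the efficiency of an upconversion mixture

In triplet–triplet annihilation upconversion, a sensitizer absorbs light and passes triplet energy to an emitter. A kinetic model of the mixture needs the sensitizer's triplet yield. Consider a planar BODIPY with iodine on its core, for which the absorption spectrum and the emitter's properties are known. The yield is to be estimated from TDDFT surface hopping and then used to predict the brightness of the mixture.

The predicted brightness inherits any error in the singlet–triplet mixing, and absorption says little about that mixing. Large spin–orbit coupling (SOC) arises when two states differ by perpendicular p orbitals on one iodine. The low ππ* states lack this difference and couple by only a few cm⁻¹. Iodine lone-pair (nπ*) states, about 2 eV higher, couple to them a hundred times more strongly or beyond.

Because nπ* excitation transfers charge, B3LYP can underestimate its energy by more than 1 eV, even when it gives the best bright singlets. Mixing varies approximately as (SOC/gap)² and may thus be inflated severalfold.

Begin with an ADC(2) reference at the ground-state geometry. Request roughly ten states of each spin, and continue until the nπ* states of each iodine and the lowest C–I πσ* and nσ* states are present. Run candidate functionals with an identical triple-zeta basis and pseudopotential, including hybrids with about half exact exchange. Adopt the Tamm–Dancoff setting intended for the dynamics.

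Next, pair the states by orbital character and list their energies, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr. This is the occupied–virtual overlap weighted by squared normalized amplitudes. It is about 0.15–0.2 for nπ* states and 0.45–0.75 for ππ* states.

The decisive step is to eliminate functionals that seriously underestimate the nπ* or σ* energies. Rank the survivors across both spins, tolerating an S1 too high by 0.4 eV or more, and model absorption separately.

Include the strongly coupled upper states in the trajectories. Before production, examine energies and SOC along out-of-plane bends and toward the excited-state minimum, using ADC(2) where affordable.

Yields obtained this way have had little validation. Carry a range into the kinetic model, and check it against a measured triplet yield when possible.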